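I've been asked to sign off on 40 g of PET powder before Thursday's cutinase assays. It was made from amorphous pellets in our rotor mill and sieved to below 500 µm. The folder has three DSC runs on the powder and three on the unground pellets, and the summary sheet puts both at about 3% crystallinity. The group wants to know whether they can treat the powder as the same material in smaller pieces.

Matching crystallinity doesn't settle this. Milling can turn mobile amorphous PET, which enzymes attack readily, into resistant rigid amorphous PET without adding crystals. Only mobile material contributes to the glass-transition step, so I need that step's height, ΔCp, from each first heating. I'll divide the baseline gap in W/g by the heating rate in K/s. Then mobile = ΔCp/(0.405 J/(g·K)), and rigid = 1 − crystallinity − mobile, all as fractions. If the powder has less mobile and more rigid material than the pellets, beyond measurement uncertainty, I won't sign.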